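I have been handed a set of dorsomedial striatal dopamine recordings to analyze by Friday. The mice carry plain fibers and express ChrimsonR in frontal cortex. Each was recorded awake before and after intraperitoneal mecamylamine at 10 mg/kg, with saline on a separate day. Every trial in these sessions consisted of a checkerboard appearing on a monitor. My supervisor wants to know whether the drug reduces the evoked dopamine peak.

Systemic mecamylamine can strongly reduce sensory-evoked dopamine while sparing dopamine driven by optogenetic stimulation of cortical terminals. Had these trials used the opsin, I would need infusion at the recording site to test nicotinic dependence. But the trigger was a checkerboard, so the injections suit the question.

I will go ahead with the usual analysis, expressing each post-injection peak as a percentage of baseline and comparing drug with saline within mice. I will report any reduction as a systemic drug effect, without assigning the receptors a location.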